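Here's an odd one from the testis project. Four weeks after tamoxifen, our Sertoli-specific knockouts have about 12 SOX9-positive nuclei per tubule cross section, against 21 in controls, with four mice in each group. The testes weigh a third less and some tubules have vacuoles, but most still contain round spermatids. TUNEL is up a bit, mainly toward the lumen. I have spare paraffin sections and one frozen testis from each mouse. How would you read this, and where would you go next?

My best bet is real Sertoli cell loss with secondary germ cell death, but reduced SOX9 in surviving cells needs excluding first, since a stain that works well in controls can miss dim knockout nuclei. Vacuoles and lower weight fit either loss or dysfunction. Luminal TUNEL probably marks germ cells, and an early wave of Sertoli death would have cleared by now. Round spermatids can persist in either case.

I'd go in this order:

- Costain SOX9 with WT1 or GATA4, plus vimentin. Normal Sertoli numbers with many SOX9-negative nuclei mean reduced or lost expression, while a matching fall supports cell loss. Check on PAS-hematoxylin sections, where their nucleoli identify them independently of markers.
- If SOX9 is faint or undetectable in surviving cells, try stronger retrieval or more primary on spare knockout sections, with a no-primary control. Use whichever best reveals specific nuclear signal on both genotypes.
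- Count 25 to 30 round, stage-matched tubules per mouse, blind, and compare mouse means. Measure nuclear and tubule diameters, since smaller nuclei appear in fewer sections and tubule shrinkage can disguise loss.
- If SOX9 alone is reduced or lost, stain for DMRT1 and FOXL2 to look for altered identity. If cells are missing, pair TUNEL with WT1 and DDX4 to identify those still dying.

Save the frozen testes until then, and use a piece to confirm recombination. Bulk expression will be skewed by germ cell loss. If the cells really are gone, sample the next cohort at about 3, 7 and 14 days, including tamoxifen-treated Cre-only controls, and collect the epididymides to look for sloughed cells.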